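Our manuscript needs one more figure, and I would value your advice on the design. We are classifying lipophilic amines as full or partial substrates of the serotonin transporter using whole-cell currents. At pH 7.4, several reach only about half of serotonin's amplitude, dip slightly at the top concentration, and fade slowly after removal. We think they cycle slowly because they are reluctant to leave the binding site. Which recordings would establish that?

All three features could come from passive entry of the unprotonated amine. Inside, it inhibits transport, lowering and bending the curve. Coming back out, it prolongs the current. I would give the figure two panels.

For the first, rerun all curves, including serotonin, at bath pH 5.5. Use 5-second exposures at −60 mV, express currents relative to 10 µM serotonin, and fit I = Imax·C/(Km + C). Your partial substrates may turn out to be full ones.

For the second, overlay washout into acidic buffer with direct washout into acidic 100 µM cocaine. Start from five to ten times Km, complete the exchange within 100 ms, and fit monoexponential decays. Buffer alone is insufficient because back-diffusion continues even at low pH, whereas cocaine denies the escaping amine a free transporter. Your compounds may then superimpose on serotonin. Claim slow release or a slow conformational step only for those that still lag.

The supporting evidence is limited and labs disagree, so check serotonin's Km at both pH values and look for any remaining downturn.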